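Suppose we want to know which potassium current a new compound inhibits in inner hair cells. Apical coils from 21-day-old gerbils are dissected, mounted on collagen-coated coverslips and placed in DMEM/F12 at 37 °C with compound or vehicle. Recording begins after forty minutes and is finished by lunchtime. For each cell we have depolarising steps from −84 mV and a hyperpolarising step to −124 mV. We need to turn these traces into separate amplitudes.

Begin with which channels the cells contain. A post-hearing inner hair cell relies on resting transducer current to stay mature. Millimolar calcium, as in DMEM/F12, closes most of those channels. Over days in culture, fast BK current is lost, by about day 5, and the immature inward rectifier I_K1 returns. Long cultures therefore benefit from calcium buffered to about 40 µM. These coils are used on the morning of dissection, far too soon for that change, so the usual mature description applies and the medium can stay as it is.

After leak subtraction, the current activated by depolarisation is approximately the sum of a fast and a slow component:

I(t) = I_K,f × f(t) + I_K × s(t).

Here I_K,f is the BK amplitude, I_K is the delayed rectifier amplitude, and f and s rise from zero to one as the channels open.

First, choose a step near −25 mV. At 0.7–1 ms, f is close to one while s is still close to zero. It follows that I_K,f ≈ I(early).

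Second, move to about 160 ms, when both have activated. The current is now their sum, so I_K ≈ I(160 ms) − I(early). Both readings must come from the same voltage, so that the driving force is equal.

Third, consider the KCNQ4 current, I_K,n, which is already open at rest. A step to −124 mV initially drives inward current through it, and the channels then close. Constant leak contributes equally at both times and cancels, giving I_K,n = I(peak) − I(steady).

Finally, calculate the fractional inhibition of each component as 1 − (mean with compound/mean with vehicle), using series resistance corrected recordings and treating animals as the replicates. A smaller early current in the compound group can be read in the ordinary way, as inhibition of BK current.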